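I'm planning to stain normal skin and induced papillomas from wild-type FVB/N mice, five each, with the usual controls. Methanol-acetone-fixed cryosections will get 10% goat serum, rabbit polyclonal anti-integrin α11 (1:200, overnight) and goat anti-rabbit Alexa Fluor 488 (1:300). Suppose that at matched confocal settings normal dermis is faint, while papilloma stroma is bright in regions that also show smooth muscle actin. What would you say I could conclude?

I start with what an integrin on a stromal fibroblast goes through. It sits in the membrane, engaged with collagen, until the tissue is excised and frozen. A few minutes of handling is too short to change its abundance much. Methanol and acetone then remove lipids and precipitate it in place, so nothing is alive to respond during the overnight incubation. Some epitope could be lost, but both tissues receive the same treatment, and I see little reason for a loss selective enough to create a faint-versus-bright contrast.

Next I wonder whether the antibody is sticking to something else in inflamed stroma. Endogenous mouse immunoglobulin should matter little with an anti-rabbit secondary, and goat serum limits nonspecific binding. Background would have to account for most of the brightness, which the usual negative controls would reveal. They cannot exclude cross-reactivity of the polyclonal itself, for which knockout tissue is the best test, but a stromal pattern is what I would expect of this collagen receptor.

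I also consider the cell's neighbours. Papilloma stroma can hold more fibroblasts per area than normal dermis, and smooth muscle actin marks pericytes and vascular smooth muscle as well as myofibroblasts. Crowding could contribute appreciably to the brightness. That would still mean more α11 in the stroma, but it limits what I can say about individual cells.

With clean controls and a consistent pattern across the mice, I would conclude that α11 immunoreactivity is increased in papilloma stroma relative to normal dermis, in regions containing smooth muscle actin-positive cells. The likeliest reading is α11 expression by activated, myofibroblast-like tumour fibroblasts. Regional overlap alone does not show that the same cells carry both proteins, that each cell makes more α11, or that α11 drives papilloma growth.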